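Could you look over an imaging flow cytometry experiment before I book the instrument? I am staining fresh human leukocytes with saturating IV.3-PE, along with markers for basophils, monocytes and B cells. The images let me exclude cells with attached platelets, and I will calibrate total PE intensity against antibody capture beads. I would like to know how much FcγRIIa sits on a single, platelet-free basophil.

Your images will exclude platelets, but they cannot show which receptor IV.3 has bound. At saturation it also attaches to FcγRIIb, which far outnumbers FcγRIIa on basophils. Background subtraction leaves that signal in place, and lowering the dose sacrifices real FcγRIIa signal. Here is my plan.

1. Chill washed cells in azide buffer and apply an Fc block such as Human TruStain FcX. Confirm that it leaves detection intact, but do not expect it to stop the cross-reaction.
2. Most importantly, preincubate every measurement sample with unlabeled, aglycosylated 2B6 (N297Q), starting at 10 µg/mL for 15 minutes, to mask FcγRIIb.
3. Add IV.3 and your markers directly, leave for about 20 minutes, and wash cold.
4. Image beads stained with the same IV.3 concentration, fit a log-log calibration, and subtract the converted fluorescence-minus-one value. Express results as antibody-binding sites.

Reports on this cross-reaction are mixed, so also image an aliquot without 2B6. Masking should nearly erase B-cell staining and spare monocytes. If B cells still glow, use more 2B6.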